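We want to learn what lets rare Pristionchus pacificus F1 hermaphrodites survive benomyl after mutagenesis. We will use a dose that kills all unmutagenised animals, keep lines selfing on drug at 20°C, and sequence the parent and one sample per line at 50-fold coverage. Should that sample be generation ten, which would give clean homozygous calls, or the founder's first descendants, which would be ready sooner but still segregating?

Most people would worry about chance survivors, but your dose leaves none in unmutagenised animals.

I am more concerned about letting a population reproduce between choosing it and characterising it. Any member that meets the selection at lower cost leaves more offspring, until the original arrangement disappears. Sickly yeast living on two overlapping halves of an essential gene can regain the whole protein overnight in rich medium, probably because cells that rebuild the gene outgrow the rest. Staying alive demands the function, however it is supplied.

Benomyl similarly demands resistance without preserving its original basis. An F1 may survive by being heterozygous for two recessive loss-of-function mutations in one pathway. Descendants homozygous for one may no longer need the other, and if that other is homozygous lethal, it will tend to disappear. Generation ten would then offer a tidy, incomplete answer. This is inferred from limited C. elegans evidence, so in Pristionchus it is a possibility to test.

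Choose the first descendants. Freeze some, sequence them without backcrossing, and keep heterozygous as well as homozygous calls, without insisting on a read fraction near 0.5. Leave essential genes on the list even if the later line breeds true and a single gene rescues it. After mapping, recreate your best allele. If its heterozygotes die at the screening dose, compare candidate double heterozygotes with each single one. Survival of only the double would support a partnership.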